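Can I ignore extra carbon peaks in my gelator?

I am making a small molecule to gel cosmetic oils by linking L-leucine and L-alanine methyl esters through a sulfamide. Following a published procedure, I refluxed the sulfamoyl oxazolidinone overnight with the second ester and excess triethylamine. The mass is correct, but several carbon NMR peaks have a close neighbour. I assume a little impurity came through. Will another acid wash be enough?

Diastereomers share a mass and often give closely paired carbon signals, and acid washing cannot separate them. Even published conditions can produce them, probably because hot base reversibly deprotonates the α-carbons. The evidence is thin, so integrate resolved methoxy signals in your crude material. The unwanted isomer could approach half.

If it is present, change routes. Heat one ester hydrochloride with sulfuryl chloride in acetonitrile without base. Isolate the crude sulfamoyl chloride, combine it with the other hydrochloride in ice-cold dichloromethane, and add triethylamine last. Allow 30 minutes at room temperature, work up, and remeasure the ratio.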